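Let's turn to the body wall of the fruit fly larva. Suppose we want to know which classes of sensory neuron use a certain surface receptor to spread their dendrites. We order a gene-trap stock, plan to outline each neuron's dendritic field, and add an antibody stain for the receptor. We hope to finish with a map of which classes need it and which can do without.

An insertion can badly damage one cell type and leave another looking healthy, even though both need the gene. We know this from mouse retina. The Sema6a LacZ trap gives you defective ON starburst cells and normal-looking OFF cells. Delete the gene in the germline, and those OFF arbors cover only a little over half their usual area. We suspect the trap keeps some activity, although without a matched comparison, strain, age and sampling are still candidates.

That is a mouse result, so our fly stock needs testing in its own right. Get a deletion and show on a properly controlled western blot that the protein is gone. Put deletion homozygotes, trap homozygotes and wild types on one background, stage and label them alike, and measure every class.

Wouldn't a blank stain save us the trouble? No, because staining can miss those same OFF cells. Scan each whole cell, dendrite side included, and follow expression through development with a tagged allele or single-cell sequencing.

Wherever the deletion exposes a defect that the trap misses, draw your map from the deletion.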